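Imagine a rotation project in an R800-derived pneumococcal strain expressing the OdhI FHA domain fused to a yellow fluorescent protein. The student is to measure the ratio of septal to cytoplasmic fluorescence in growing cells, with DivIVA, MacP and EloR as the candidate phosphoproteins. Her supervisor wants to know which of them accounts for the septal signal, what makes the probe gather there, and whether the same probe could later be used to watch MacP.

Question 1. How should she identify the source of the signal?

She should use phosphosite mutants, because the pThr+3 residue and its neighbors are an unsafe guide. She changes each candidate's phosphoacceptor threonines to alanine in a separate strain, confirms by anti-phosphothreonine blot that the others remain phosphorylated, and images each beside wild type. In this system the signal depends on DivIVA, so that mutant should lose most or all septal enrichment while the others change little. This step matters most, since it works whatever causes the preference. It identifies the required phosphosite, although recruitment could run through a partner that depends on it.

Question 2. How can she find contributions from outside the motif?

She can model the domain with each phosphorylated substrate in AlphaFold3 and inspect interfaces beyond the phosphopeptide. Docking confidence alone does not identify the target. She then mutates the predicted contact on the substrate, on the sensor and on both, quantifies septal signal, and blots for phosphorylation and sensor expression. She also looks for aggregates, which complicate the interpretation of sensor mutants. For the predicted contact between a DivIVA helix and an FHA loop, mutating either side lowers recruitment, and mutating both lowers it further.

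Question 3. Will exchanging the DivIVA and MacP motifs give her a MacP reporter?

It will not. DivIVA continues to recruit the sensor more weakly, and MacP recruits nothing detectable despite being phosphorylated. Whether the helix contact explains this is unsettled, as DivIVA may simply offer the most abundant or accessible phosphothreonine. In that case, transplanting more of the binding surface would probably fail too. The first thing to try, still untested, is nevertheless to transfer the second surface together with the motif. She should build that chimera in cells lacking the DivIVA phosphosite, and call it a MacP reporter only if septal signal appears and is lost when the chimera's phosphoacceptors are changed to alanine.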